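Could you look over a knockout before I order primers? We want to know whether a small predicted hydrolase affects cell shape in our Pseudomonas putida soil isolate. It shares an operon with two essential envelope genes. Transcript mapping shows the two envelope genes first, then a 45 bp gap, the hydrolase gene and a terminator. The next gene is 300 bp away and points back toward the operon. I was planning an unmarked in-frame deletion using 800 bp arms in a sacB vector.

Your design is the right one. In-frame deletions can cause trouble when essential genes follow the target, because removing an internal promoter or destabilizing the message may deprive the cell of their products. That is when a retained cassette, with its promoter facing downstream, is worth considering. Your hydrolase is last in its operon, so there is no downstream gene for such a promoter to support.

Join the two arms so that a few codons at each end remain in frame. Leave the preceding gene and the terminator intact. Sequence the insert, introduce the plasmid and select integrants. Grow several independently without antibiotic, then plate on sucrose.

Screen about twenty colonies that have lost vector resistance, using primers outside the arms. With equal arms and no fitness cost, ideally about half will carry the deletion. Sequence the junction and confirm that no intact hydrolase gene remains.

Image mutant and parent at the same growth stage. If their shapes differ, supply the hydrolase gene alone in trans and check that normal shape returns.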